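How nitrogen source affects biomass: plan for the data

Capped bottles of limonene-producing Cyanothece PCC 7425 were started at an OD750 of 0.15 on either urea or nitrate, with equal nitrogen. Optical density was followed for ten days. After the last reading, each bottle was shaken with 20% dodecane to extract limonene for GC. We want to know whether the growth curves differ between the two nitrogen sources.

We will compare the curves directly and attribute any reliable difference to the nitrogen source. That reading would be unsafe had the cells grown under dodecane, which can inhibit dilute urea cultures while sparing those on nitrate. Such a design calls for solvent-free controls and a delay of roughly 72 hours. In these bottles, however, dodecane arrived after all growth measurements were complete, so it cannot have shaped them. We will estimate growth rate and final density for each bottle and report the differences between media with confidence intervals.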